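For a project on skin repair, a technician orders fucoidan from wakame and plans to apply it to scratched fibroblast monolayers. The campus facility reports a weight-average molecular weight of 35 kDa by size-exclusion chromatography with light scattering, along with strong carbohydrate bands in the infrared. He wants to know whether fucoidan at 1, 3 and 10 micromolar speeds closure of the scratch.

A credible molecular weight and carbohydrate bands can both come from powder that contains no detectable fucoidan.

**1. What must he establish before treating cells?**

He must show that this lot contains fucose and sulfate. Otherwise, any response, or lack of one, could be attributed to a substance the cells never received.

**2. How can he establish it?**

Using untreated powder, he looks for sulfate absorption at 1210–1260 cm⁻¹. He hydrolyzes 10 mg with 2 M trifluoroacetic acid for two hours at 120 °C, then dries, redissolves and filters it. Anion-exchange chromatography with pulsed amperometric detection, calibrated for fucose, glucose, mannitol and uronic acids, should show substantial fucose per gram. Combustion analysis gives sulfates per sugar as 2.25 × (%S/%C), taking residues as six-carbon sugars and all sulfur as bound sulfate.

**3. What follows from the results?**

If all three support fucoidan, he can calculate his molar doses. If either component is lacking, he needs another lot, since cleanup will not help. While waiting, he records the product as unverified and lists only its lot and mass concentration.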